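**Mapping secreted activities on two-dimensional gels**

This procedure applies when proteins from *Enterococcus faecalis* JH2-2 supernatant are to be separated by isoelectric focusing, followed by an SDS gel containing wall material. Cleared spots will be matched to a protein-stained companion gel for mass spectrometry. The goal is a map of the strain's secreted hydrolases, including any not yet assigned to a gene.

Extra separation cannot reveal an enzyme that leaves its substrate uncleared. Ordinary zymograms on parental walls miss JH2-2 AtlE, so expect the same gap here.

1. Harvest JH2-2 and its poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant at about OD600 0.3, and autoclave both. The mutant preparation reveals AtlE in one-dimensional gels.
2. Strip half of each with 1 M HCl, then wash. Both halves matter, because in suspension stripping favors some hydrolases but makes walls indigestible to AtlE.
3. Cast four second-dimension gels with equal substrate loads, so that maps are comparable. Include positive and negative controls.
4. Allow refolding and digestion for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.
5. Verify assignments by deletion and complementation, since proteins can migrate together.

Why does the mutant substrate work? The likeliest account is that fewer cuts clear a looser wall, but this has not been demonstrated. Autoclaved whole cells, possibly aided by longer renaturation, might be sufficient. Either explanation leads to the same procedure, so run all four gels and map every reproducible spot.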